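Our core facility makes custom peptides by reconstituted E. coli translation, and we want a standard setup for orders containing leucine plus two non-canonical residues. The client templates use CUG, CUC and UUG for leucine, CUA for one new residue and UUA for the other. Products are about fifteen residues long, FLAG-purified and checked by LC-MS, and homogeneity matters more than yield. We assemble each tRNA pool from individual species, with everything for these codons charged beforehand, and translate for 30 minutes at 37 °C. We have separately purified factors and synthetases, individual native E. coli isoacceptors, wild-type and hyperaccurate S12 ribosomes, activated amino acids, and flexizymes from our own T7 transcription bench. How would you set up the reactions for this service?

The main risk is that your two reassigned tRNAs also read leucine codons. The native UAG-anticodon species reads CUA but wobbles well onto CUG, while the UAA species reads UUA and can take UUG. Every codon is offered to the whole pool, though, so errors in the opposite direction deserve equal attention. What keeps leucine off CUA and UUA? For the CAG and CAA carriers, the only barrier is a third-position C:A mismatch.

On paper that looks sufficient, and it took experiments, so far limited, to suggest otherwise. Native carriers can compete well despite the mismatch, even on hyperaccurate ribosomes, possibly because their modifications strengthen binding. Unmodified transcripts for every competitor tend to give cleaner assignments, provided the ribosomes are hyperaccurate too. Yield may fall to roughly a quarter of normal, but homogeneity is your priority.

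I would make all five species on your T7 bench and use the S12 ribosomes, with each precharged tRNA at 10 to 15 µM and LeuRS omitted to prevent recharging. Qualify the pool by LC-MS on a short reporter for each of the five codons, looking for substitutions in both directions. If an intended reader loses its codon, raise it towards 30 µM and measure again.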